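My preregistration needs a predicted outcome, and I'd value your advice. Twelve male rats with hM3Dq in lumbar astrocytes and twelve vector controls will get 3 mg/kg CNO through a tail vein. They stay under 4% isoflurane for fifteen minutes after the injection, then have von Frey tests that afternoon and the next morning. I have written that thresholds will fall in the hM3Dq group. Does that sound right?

With that protocol, predict thresholds near baseline on both days. Touch and movement during the first minutes of astrocyte activation appear to make nociceptive synapses strengthen. In a motionless, anesthetized rat they weaken instead, and waking later does not restore the hypersensitivity. Don't predict analgesia either.

To test your hypothesis, inject habituated rats intraperitoneally while awake and let them move immediately. Dose both vectors this way, alongside any anesthetized groups, and compare control-subtracted changes from baseline. Evidence for the sensory mechanism is mainly electrophysiological, so treat the awake arm as your check.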